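A microbiologist naturally assumes that an enzyme which cuts a polymer will clear agar containing it. With the fructose polymer levan, however, cutting can leave the agar cloudier. Clearing probably needs further digestion, so a screen for clear halos discards active clones.

Immunologists likewise expect T cells that recognise a target to make the cytokine TNFα. Recognition of normal cells can trigger granule release with scarcely any TNFα, which probably has a higher threshold. Both screens set the bar above the activity being sought.

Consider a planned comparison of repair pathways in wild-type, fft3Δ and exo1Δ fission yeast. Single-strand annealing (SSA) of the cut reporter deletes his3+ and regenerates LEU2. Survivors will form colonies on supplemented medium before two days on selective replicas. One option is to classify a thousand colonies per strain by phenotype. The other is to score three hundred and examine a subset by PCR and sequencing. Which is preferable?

Classification by phenotype sets a raised bar too, and true events that fall short of it vanish from the tally. Annealing is the counterpart of cleavage or recognition, and growth the counterpart of clearing or cytokine. The larger count could thus give a precise underestimate of SSA, with the shortfall mistaken for end joining.

The second option is better, because in fft3Δ, and possibly in the other strains, failure on the replica does not establish failure of SSA. The reason remains unknown. Concentrate the sequencing on His− Leu− colonies, at least 10–20 per strain from the original plates, and apportion that class by the junctions found. Test for delay separately, using qPCR of the rebuilt junction at several times alongside measurements of cutting.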